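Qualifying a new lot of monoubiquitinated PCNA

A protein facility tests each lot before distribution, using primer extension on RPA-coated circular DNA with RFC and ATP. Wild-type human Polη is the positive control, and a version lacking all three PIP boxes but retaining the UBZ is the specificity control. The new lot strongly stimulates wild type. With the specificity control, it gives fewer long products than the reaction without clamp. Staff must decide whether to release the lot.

The usual response is to blame an inhibitor in the lot and repurify it, since the control should supposedly ignore the clamp or gain a little through its UBZ. That expectation is mistaken. Good PCNA inhibits this mutant whether or not it carries ubiquitin, probably because the loaded ring blocks access to the primer end. The UBZ cannot provide stimulation without a PIP box.

1. Run both enzymes with no clamp, unmodified PCNA and the new lot, keeping the no-clamp signal clearly measurable.
2. Calculate the fraction of primers extended beyond one chosen length, and divide by that enzyme's no-clamp fraction.
3. Pass the lot in this assay if it stimulates wild type more than unmodified PCNA does, while both clamps give mutant ratios below one.
4. If an inhibitor remains a concern, repeat without RFC. A decrease caused by loading should disappear, whereas one that persists points to the stock or its buffer.

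Support for this pattern is qualitative, and protein ratios may affect it. Set release limits by repeatedly testing trusted lots.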